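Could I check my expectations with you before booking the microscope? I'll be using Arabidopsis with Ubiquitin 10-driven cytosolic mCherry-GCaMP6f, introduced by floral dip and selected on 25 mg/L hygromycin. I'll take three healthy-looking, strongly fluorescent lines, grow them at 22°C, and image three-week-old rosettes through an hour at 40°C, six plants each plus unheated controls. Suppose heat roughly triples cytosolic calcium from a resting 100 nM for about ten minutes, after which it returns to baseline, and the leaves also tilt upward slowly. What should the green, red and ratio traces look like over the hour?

The signal begins with calcium entering the cytosol and binding GCaMP6f. Taking a rough dissociation constant of 375 nM and a Hill coefficient of 2.3, occupancy rises from about 5% at 100 nM to about 37% at 300 nM. Allowing for the fluorescence of unbound sensor, that gives roughly sixfold more green light, although affinity in a warm cell will differ somewhat. The sensor stays below saturation and releases calcium quickly enough to follow a ten-minute event.

The bound sensor must then emit light at 40°C. Both fluorescent proteins remain folded, but warming can dim them unequally, and any cytosolic acidification preferentially dims green. Unheated controls cannot reveal this. The likely effect is tens of percent, enough to offset the later baseline but well short of cancelling a severalfold rise. Because the colours belong to one protein, differences in expression largely cancel.

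The light must next reach the detector from a moving leaf. Tilting changes illumination, focus and collection in both channels together, so division removes most of the effect, provided that the measured region follows the leaf. Background does not cancel, and chlorophyll fluorescence could contaminate red while other autofluorescence inflates resting green. With bright lines, a red filter that excludes chlorophyll emission and background subtraction, this should only modestly compress the response.

The green trace should therefore show a large rise, roughly three- to sixfold in practice, lasting about ten minutes and then falling onto a slowly drifting baseline. Red should show no calcium peak, just a probable modest dip on warming and the same slow drift from leaf movement, in either direction. The green/red ratio should retain the peak, lose most of the drift and settle near its starting value, possibly with a small offset while the plant remains hot. Unheated ratios should stay approximately flat.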